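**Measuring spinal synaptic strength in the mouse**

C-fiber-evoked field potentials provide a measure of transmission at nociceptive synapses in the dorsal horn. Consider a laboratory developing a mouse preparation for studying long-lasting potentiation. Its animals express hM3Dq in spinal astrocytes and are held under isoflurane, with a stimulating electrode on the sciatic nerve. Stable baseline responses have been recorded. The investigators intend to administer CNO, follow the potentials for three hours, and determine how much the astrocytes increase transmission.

Astrocyte Gq activation can move these potentials in either direction, apparently according to the low-threshold (Aβ) input arriving in its first minutes. Touch and movement supply this input in an awake animal. A motionless, anesthetized one lacks it, so CNO alone is likely to cause depression lasting hours. For the same reason, anesthesia during dosing can abolish hypersensitivity in an animal tested after waking.

To obtain potentiation, supply the missing input electrically:

1. Find a sciatic stimulus intensity that recruits only Aβ fibers.
2. Pair CNO with 0.1 ms pulses at 50 Hz for five minutes.
3. Run separate groups with CNO alone, stimulation alone, and paired treatment in control-vector animals. Avoid incidental touch by dosing through a preimplanted cannula.
4. Express responses as percentages of each animal's baseline, and confirm that stimulation alone changes nothing.

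Depression with CNO alone should not be read as failed activation or as proof of analgesia. These expectations derive from male rats and may not hold in mice, females or chronic pain models, so pilot the paired and unpaired conditions first.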